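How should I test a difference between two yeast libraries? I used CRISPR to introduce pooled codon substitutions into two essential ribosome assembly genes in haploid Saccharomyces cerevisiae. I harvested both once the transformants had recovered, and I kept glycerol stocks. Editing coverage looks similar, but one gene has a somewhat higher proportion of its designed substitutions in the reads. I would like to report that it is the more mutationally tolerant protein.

Most people would start with a two-proportion test on detected versus designed variants. That can give a tiny p-value for a difference caused entirely by timing. Nonfunctional mutants can linger beyond recovery, and the gene that sheds them more slowly looks more tolerant.

Revive both stocks overnight and sample them as generation zero. Keep three cultures of each in exponential growth, transferring around 1,000 edited cells per variant. Sequence after 5, 10 and 15 doublings, calculated as the running total of log2(final OD/starting OD).

Using equivalent depth per variant, follow the fraction of edits with fewer than ten or so reads. Compare the genes at one generation where both fractions have stopped rising. Calculate detected/designed there, and state how much each estimate fell from your first harvest.

The suggested duration comes from limited bacterial evidence, so go longer if either yeast curve requires it. Inspect individual trajectories too, because sick but living mutants can wash out. Make your claim if the gap holds at the plateau and in independently made libraries.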